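Enzyme sequencing is meant to identify the last sugar on a chain by seeing which enzyme removes it. In zebrafish eggs, however, a galactose attached to another galactose resists the usual bovine enzyme, and gets scored as missing.

Similarly, an antibody to total vinculin should show all of that adhesion protein. In developing mouse heart, common ones overlook a phosphorylated pool, possibly because it folds differently. Each tool recognises less than its name promises.

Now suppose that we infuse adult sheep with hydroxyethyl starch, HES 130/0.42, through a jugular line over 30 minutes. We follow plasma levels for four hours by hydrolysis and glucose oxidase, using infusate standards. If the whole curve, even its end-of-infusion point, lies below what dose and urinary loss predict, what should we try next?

Again we are asking a selective tool for a total, and whatever it cannot recognise will seem to have gone. Glucose oxidase stands where the bovine enzyme and the antibody stood, and hydroxyethylated glucose is the overlooked variant. If circulating starch becomes richer in it, we could wrongly blame the whole deficit on tissue uptake.

You might object that the first point is too early for that. In pigs, though, substitution completes most of its rise within the 30-minute infusion, probably as lightly substituted material is cleared. Total-glucose readings run about 15–30% above enzymatic ones from then until four hours. Sheep need their own test. Split each hydrolysate between the enzyme and o-toluidine, which detects both forms. Check agreement on freshly spiked, ice-cold plasma, never on the first sample. If the polymer has changed, the assays should agree on the spike and diverge after infusion. Report o-toluidine at every point.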